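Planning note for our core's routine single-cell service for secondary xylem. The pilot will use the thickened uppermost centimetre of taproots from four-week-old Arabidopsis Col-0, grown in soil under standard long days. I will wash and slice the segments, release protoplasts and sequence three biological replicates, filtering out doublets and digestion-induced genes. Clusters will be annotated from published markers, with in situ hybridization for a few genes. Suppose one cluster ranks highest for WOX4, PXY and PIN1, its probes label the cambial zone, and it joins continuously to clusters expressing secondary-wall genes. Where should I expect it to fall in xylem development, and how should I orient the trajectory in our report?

The top of a four-week-old taproot should have an active cambium and secondary xylem, so I am sampling the right tissue. Doublets or digestion stress could create a false bridge between clusters, but I am filtering both and have three replicates. Protoplasting will underrepresent lignified cells and miss dead vessels, which shortens the late end of the trajectory without reversing it.

It is tempting to call the WOX4, PXY and PIN1 cluster the stem cells. What I would actually have measured, though, is where those transcripts are most abundant. Their expression is tied to auxin, and in the root cambium auxin signalling peaks on the xylem side. The cells there already have xylem identity, divide little and act as an organizer for the neighbouring stem cells before differentiating themselves. The dividing, bifacial stem cells express these genes too, but need not rank highest. An organizer or early xylem population would therefore give exactly my supposed result.

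Would the in situs separate these possibilities? The populations can be just one cell apart, and both lie in what I would score as the cambial zone, so that localization is insufficient. Continuity with the secondary-wall clusters does not separate them either, since cells already entering the xylem path would join those clusters at least as smoothly as stem cells would. Together, these observations do place the cluster before wall deposition and argue against mature xylem parenchyma. But if I set it as time zero, any true stem cells on its other side would be drawn as its descendants, reversing the first step.

I should expect this cluster to be xylem-side cambium, probably organizer cells and the earliest xylem precursors, perhaps mixed with some stem cells. Calling it the stem-cell origin carries a real risk of starting the lineage one step late. I will root the trajectory in adjoining cambial cells with AINTEGUMENTA and division markers but lower ATHB8, and run it through this cluster towards the secondary-wall cells. If those upstream cells do not resolve, I will report the trajectory as beginning in xylem-side cambium, with its stem-cell origin unresolved.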